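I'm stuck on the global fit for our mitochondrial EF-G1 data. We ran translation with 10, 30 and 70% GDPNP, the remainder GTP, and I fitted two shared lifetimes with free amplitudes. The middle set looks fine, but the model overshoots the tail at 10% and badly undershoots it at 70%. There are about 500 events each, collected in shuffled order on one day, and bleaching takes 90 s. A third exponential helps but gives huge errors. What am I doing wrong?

The likeliest problem is sharing the slow lifetime. Your residuals suggest that it increases with GDPNP fraction, so the shared value is too long at 10%, too short at 70% and about right in the middle. Free amplitudes can't fix that, and a third exponential is poorly constrained with 500 events per set.

Refit with the fast lifetime shared and the slow one free for each condition. Use maximum likelihood on unbinned dwells, accounting for your detection limit and events cut off by the movie ending. If the residuals flatten and the slow lifetime rises steadily, consider these causes:

- Nucleotide exchange on bound EF-G1 is my best bet. If GDPNP leaves and is replaced, another GDPNP prolongs the stall, whereas GTP allows hydrolysis and release. More GDPNP then makes long events longer as well as more common. Bacterial EF-G appears to behave this way, but EF-G1 may differ, so test it. Plot the slow rate against GTP fraction, after subtracting the bleaching rate of about 0.011 per second. It should rise, though it may curve if the two nucleotides bind differently.
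- Consecutive binding events may be merging, particularly if your signal reports ribosome state or you bridge short dark gaps. If EF-G1 is labeled, check that its fluorescence stays continuous through long events. Reanalyze with less gap bridging, and repeat one condition at threefold lower EF-G1. True single-binding dwells shouldn't change.

For exchange, try a global model with slow rate k0 + kex × p + kbleach. Here k0 is direct release, kex is the nucleotide loss rate, and p is the chance that GTP binds next. Start with p equal to the GTP fraction, because three conditions can barely support an extra selectivity parameter.

The most direct test is to stall with GDPNP alone, wash out free factor, and chase with either GDPNP or GTP at equal concentration and free magnesium. Faster departure with GTP supports exchange. Add 0% and 100% GDPNP runs at the same total nucleotide to anchor the fit. Use preformed complexes for the 100% run, since ongoing translation needs GTP for EF-Tu. Even if the mechanism stays unclear, report the slow lifetime for each condition with bootstrap intervals.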